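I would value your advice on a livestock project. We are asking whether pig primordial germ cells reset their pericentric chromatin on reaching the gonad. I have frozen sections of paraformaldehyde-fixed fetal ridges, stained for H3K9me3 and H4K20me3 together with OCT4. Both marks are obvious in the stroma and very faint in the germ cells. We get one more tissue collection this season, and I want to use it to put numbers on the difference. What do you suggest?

The standard move is to stain more sections and normalise germ cells to stroma, but that assumes both respond equally to processing. In mouse gonads they need not: germ cells can seem to lose these marks through routine fixation while the stroma is unaffected. More replicates would only repeat that error. Whether pigs share the problem needs checking directly.

Start with your existing slides. Wash off the mounting compound, cover the sections with 4% paraformaldehyde and hold them at 37 °C for half an hour before rinsing and staining. Include adjacent sections refixed for only ten minutes at room temperature. Resist turning to antigen retrieval, because it is added fixation that protects the mouse signal.

At collection, keep some ridges fresh. Make a cell suspension and dry it slowly onto slides bearing 1% paraformaldehyde with 0.15% Triton X-100 (pH 9.2). Stain these nuclear spreads, then measure whole-nucleus and pericentric mean intensities for both cell types under one set of imaging conditions.

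Report the difference that survives warm post-fixation and also appears in spreads.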